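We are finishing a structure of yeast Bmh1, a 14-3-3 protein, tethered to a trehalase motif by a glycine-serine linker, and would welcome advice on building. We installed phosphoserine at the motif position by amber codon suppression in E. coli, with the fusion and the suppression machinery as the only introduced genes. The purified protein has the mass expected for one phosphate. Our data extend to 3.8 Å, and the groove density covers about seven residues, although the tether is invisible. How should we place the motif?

Place it in the conventional orientation, using a well-resolved 14-3-3 complex as your guide.

A serine-bearing tether can cause trouble when an overexpressed kinase supplies the phosphate. Protein kinase A may act on a linker serine with arginines downstream, creating a second ligand that can lie backwards in the groove. Under those conditions, an invisible tether and 3.8 Å data could leave the assignment unresolved.

You introduced the phosphate during translation at a chosen codon and supplied no kinase. The measured mass agrees with that single modification. Your linker serines are therefore not competing phosphosites, and you can treat the motif much like a defined synthetic phosphopeptide.

Align the guide structure with Bmh1, anchor the encoded phosphoserine in the basic pocket, and build outward only as far as the density allows. Use reference-model restraints during refinement, then confirm the fit with an omit map and standard geometry checks. Leave the tether out, and state that you cannot tell which subunit donates each motif. Your current construct is adequate for this assignment.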